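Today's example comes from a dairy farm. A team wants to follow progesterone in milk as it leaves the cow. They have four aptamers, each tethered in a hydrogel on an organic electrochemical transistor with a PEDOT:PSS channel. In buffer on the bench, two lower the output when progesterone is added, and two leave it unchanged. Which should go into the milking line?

Test all four across temperatures, and choose using milk held as warm as it will be at the sensor.

Progesterone is uncharged, so the transistor sees only the movement of the negatively charged DNA. If binding compacts that layer, the output falls. If binding extends it, the output rises. An aptamer already in its binding shape captures the hormone silently. Because temperature sets the starting shape, your bench winners could go quiet or run backward in warm milk, while your rejects could work.

So cover 18 to 37 °C in steps of a few degrees. At each step, let the baseline settle and add rising doses, about 15 minutes apiece, in triplicate, beside a nonbinding strand. Keep reproducible, dose-dependent responders of either sign whose silent range lies away from the line's temperature. Under line conditions, fit the signed change to S = Smax·c/(K + c), where c is concentration, Smax the plateau and K the half-saturating concentration.

The evidence for reversal is narrow and concerns cortisol in buffer, so your own series must settle what progesterone does.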